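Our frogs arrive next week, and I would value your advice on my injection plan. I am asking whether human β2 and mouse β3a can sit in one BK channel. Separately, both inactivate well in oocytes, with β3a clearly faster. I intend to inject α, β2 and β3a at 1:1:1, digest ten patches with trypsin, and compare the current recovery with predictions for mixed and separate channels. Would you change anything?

Injected ratios are not incorporated ratios for this pair. Human β2 wins by about fourfold or more, so your mix would look like β2 alone despite β3a's speed. Leave α and β2 as planned, but make four groups with β2:β3a at 1:4, 1:8, 1:12 and 1:24. Use a single oocyte batch and one set of stocks prepared in parallel. In both predictions, replace the injected β2 fraction with s/(s + R), where R is the β3a excess. Fit all groups simultaneously with only the advantage s free, then compare residuals group by group.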